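A seaweed chemist would naturally assume that whatever calcium chloride precipitates is alginate. Yet the pellet from a mild extract also holds other material, including fucose-rich polysaccharide, so weighing it exaggerates the yield.

I also read about ranking secreted peptides by RNA sequencing. Some genes, for unknown reasons, pile up reads outside the coding region, so whole-transcript counts promote scarcely produced peptides. Both totals include more than their labels admit.

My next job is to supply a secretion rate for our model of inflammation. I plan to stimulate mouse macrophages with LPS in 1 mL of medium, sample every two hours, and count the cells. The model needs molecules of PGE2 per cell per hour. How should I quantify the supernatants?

I need an absolute amount of one compound among relatives, and any method that pools them will overcount. An ELISA signal would be my pellet or transcript count, with PGD2 and thromboxane as possible extras. My modelled cells could end up too productive.

PGE2 ELISAs can indeed read notably above LC-MS/MS in these supernatants, probably through cross-reaction with other cyclooxygenase products. Reports conflict, so I must check locally.

I'll snap-freeze cell-free samples, add 2–3 ng of PGE2-d4 per mL before extraction, and calculate rates from LC-MS/MS, confirming that PGD2 separates chromatographically. I'll also run paired aliquots by ELISA. Unless the ratios are near one, the kit will serve only for relative prostaglandin output.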